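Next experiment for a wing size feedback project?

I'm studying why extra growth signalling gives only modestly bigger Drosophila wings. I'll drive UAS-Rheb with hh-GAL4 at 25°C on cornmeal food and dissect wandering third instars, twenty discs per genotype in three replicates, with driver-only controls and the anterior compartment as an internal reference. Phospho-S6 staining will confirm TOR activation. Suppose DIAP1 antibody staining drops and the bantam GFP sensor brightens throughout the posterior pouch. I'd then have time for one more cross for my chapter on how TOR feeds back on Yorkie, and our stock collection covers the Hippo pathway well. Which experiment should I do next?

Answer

Both results would point towards less Yorkie activity, since a brighter sensor means less bantam, and the tempting follow-up is epistasis with warts RNAi or activated Yorkie. Whether that deserves your last cross depends on what else could produce the same picture.

Driver effects don't worry me much, because your hh-GAL4 controls cover those and any natural difference between compartments. Larger cells could dilute a stain, but dilution alone wouldn't dim one signal while brightening the other. Growth effects on neighbouring anterior cells could shift your internal reference, though the control discs should expose that too.

The harder issue is that you are measuring two proteins, each several steps downstream of transcription, while activating a major regulator of protein synthesis. Sensor GFP has to be translated and then accumulate, so Rheb could brighten it with bantam unchanged. DIAP1 is short-lived, and Hid and Reaper promote its destruction. If forced growth stresses the cells, DIAP1 could fall while Yorkie transcribes its gene normally, and the resulting death could also explain your modest wings. Your two apparently agreeing readouts could therefore have separate causes, neither involving Yorkie. Phospho-S6 cannot distinguish these explanations. Nor could a warts rescue, since extra Yorkie would raise DIAP1 and bantam either way.

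I would spend the cross on diap1-lacZ in the hh-GAL4, UAS-Rheb background, with your driver-only comparison. It asks directly whether the lost protein reflects lost transcription. Beta-galactosidase escapes DIAP1's degradation machinery, and increased translation should push it upwards, so a posterior decrease would be persuasive support for feedback on Yorkie. An unchanged or higher signal would leave that claim unsupported, although it wouldn't exclude a weak effect.

Co-stain those discs for cleaved Dcp-1, so you can score living cells and see whether death offers another explanation. The feedback may well be real, but I'm fairly confident this cross will do more for your chapter than epistasis would.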